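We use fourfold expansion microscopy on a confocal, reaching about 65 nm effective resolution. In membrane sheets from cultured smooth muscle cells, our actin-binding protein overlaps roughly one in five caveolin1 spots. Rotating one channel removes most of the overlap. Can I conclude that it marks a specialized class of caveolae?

Not yet. At that resolution, protein rimming clathrin coats can blur into adjacent caveolae and produce the same percentage. Rotation breaks this common adjacency, so it cannot distinguish the explanations.

Label clathrin as a third color in the same gel. Using pre-expansion distances, score each caveola for signal within about 75 nm, then examine those beyond 100–150 nm from clathrin edges. Test several cutoffs, since none is validated. Your claim needs signal there exceeding chance and clathrin-associated dynamin2, imaged in parallel. Overlap only beside clathrin leaves it unproven.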